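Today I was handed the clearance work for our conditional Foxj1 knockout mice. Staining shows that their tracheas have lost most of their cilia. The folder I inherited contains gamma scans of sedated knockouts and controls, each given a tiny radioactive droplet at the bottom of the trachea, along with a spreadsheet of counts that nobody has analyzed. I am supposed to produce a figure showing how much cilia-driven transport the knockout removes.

These counts fall whenever something carries tracer away, and in a sedated mouse two things can do that: beating cilia and outgoing breaths. Airflow adds little in a healthy trachea, but when cilia are missing or still, it can sustain half or more of normal clearance. So my inherited scans could show a mild defect even if ciliary transport is gone.

Could I subtract the rate of a live mouse with immotile cilia? No, because I would be taking from the controls a large airflow contribution that they never had. I need new measurements with breathing stopped, which is possible because cilia go on beating after death.

I'll euthanize each mouse with a ketamine/xylazine overdose, keep the airway intact, confirm death and start straight away, on the same schedule every time. The body must stay horizontal at 37°C, since cold controls would slow down and shrink the difference. After placing radioactive alignment markers subcutaneously, I'll ease about 150 nL of technetium-99m sulfur colloid (around 10 µCi) onto the airway near the bifurcation. The camera needs to be running within about 30 seconds and to record for 15 minutes, without the stomach in frame.

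For each time point I'll calculate 100 × (1 − remaining counts/initial counts). The curves flatten, so I'll fit only the first five minutes or so, letting the controls confirm the cutoff. My figure will show 100 × knockout slope/control slope, all from euthanized animals, with the shortfall from 100 as the loss.

I shouldn't take this on trust, as not every laboratory sees the same behavior. A pilot will tell me whether euthanized controls stay near the live rates in the folder and whether known immotile mice sit near zero. It will also give me a variance for choosing group sizes. Sluggish controls would send me to check warmth, timing and cannula damage.

I'll label the old scans as total clearance and make no claims about distal airways.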